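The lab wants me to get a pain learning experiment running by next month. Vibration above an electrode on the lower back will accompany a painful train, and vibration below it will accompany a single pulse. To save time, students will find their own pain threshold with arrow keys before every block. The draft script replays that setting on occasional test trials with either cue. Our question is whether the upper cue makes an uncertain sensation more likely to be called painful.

Replaying that setting will probably overshoot. What feels borderline under the students' own control can hurt reliably when it arrives unannounced among painful trains. Even aiming below threshold and cutting five pulses to three could leave around three in four test trials painful.

I'll have them adjust five pulses, with a neutral vibration, to −5 or lower on a scale from −50 to +50, with pain beginning at zero. At that current, I'll use one pulse for safe trials, seven for painful trials and at most three for tests.

The step that matters most is piloting the real, computer-delivered mixture. I want about half the tests above zero across cues. If there are too many, I'll try two pulses or −10 and pilot again, confirming that the long train still hurts. Those fixes are untested.

Recalibrating follows drift but leaves the bias intact. If currents and ratings both climb, I'll suspect that recalibration is overcorrecting. Both cues will get identical test trains, and I'll score their difference within each student.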